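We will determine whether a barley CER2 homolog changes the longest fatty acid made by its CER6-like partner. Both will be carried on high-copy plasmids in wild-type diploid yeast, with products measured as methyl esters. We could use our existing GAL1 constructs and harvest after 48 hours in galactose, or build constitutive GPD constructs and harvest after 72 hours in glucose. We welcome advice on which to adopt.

The paragraph treats two ways of running an assay as interchangeable routes to one upper limit. However, the furthest point that a process reaches inside a cell depends on the state of that cell as well as on the introduced proteins. Two sound protocols can therefore disagree about whether a capacity exists at all.

The capacity at issue is a further round of elongation, and a protocol that concealed it would leave the barley protein looking like a simple stimulator of output. General reasoning can't say which option might do so. For that we have only experience with other plants: galactose induction serves for Arabidopsis pairs, but with maize pairs it raises amounts without passing the host's limit of 28:0. Barley could resemble either, so my concern is a suspicion.

I nevertheless favour the second option, because those maize pairs do reach 30:0 under it. The regime can thus determine which function gets assigned to an accessory protein. As the difference is unexplained, please don't economise by swapping the promoter and keeping the shorter culture. Specify GPD, selective glucose medium and the full 72 hours at 30°C. Add empty-vector and both single-gene controls, standards demonstrating trace detection at 30:0 and above, and a second diploid strain. Run the existing GAL1 constructs alongside once, which should show whether barley shares this sensitivity, and describe any maximum as applying only to the regimes and hosts tested.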